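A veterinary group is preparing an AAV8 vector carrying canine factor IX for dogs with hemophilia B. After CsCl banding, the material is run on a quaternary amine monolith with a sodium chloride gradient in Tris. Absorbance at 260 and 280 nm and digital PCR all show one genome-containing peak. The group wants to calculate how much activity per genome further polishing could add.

A quick reading would say that one peak means one population, leaving nothing to gain. That mistakes poor resolution for uniformity.

CsCl sorts by density, while PCR counts genomes. Neither distinguishes a normal full capsid from one exposing its negatively charged VP1-unique region (VP1u). Anion exchange can, but its selectivity depends on magnesium. Without magnesium, the two AAV8 populations largely overlap. At 10 mM MgCl₂, the exposed particles form their own later peak.

Let those particles hold a fraction f of the genomes, with potency r relative to normal. If activities add, the mixture has potency (1 − f) + fr. Removing them brings this to 1, so the gain is 1/[1 − f(1 − r)]. If f is about a sixth, even r = 0 gives only 1.2-fold. Obtaining that gain requires resolving the populations:

1. Prepare buffer A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. Buffer B also contains 1 M NaCl.
2. Equilibrate with A, load feed diluted in magnesium-free A to lower conductivity, and wash with complete A.
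3. Elute linearly to about 250 mM NaCl, then strip. Empties precede the main full peak, and the late peak follows it.
4. If resolution is poor, scout 2, 5 and 10 mM magnesium. The lower levels are unverified for AAV8.
5. Pool the main peak by position, since empties in the late peak can confuse A260/A280. Neutralize promptly to prevent alkaline retention shifts.
6. Reinject each fraction to verify unchanged elution conductivity. Test intact particles with a VP1u antibody, using capsids heated at 60°C for 15 minutes as the positive control.
7. Obtain f from genome titers and r from transduction at several matched doses.

Measuring r matters because support for reduced potency is marginal and limited to cultured cells. Slightly greater deamidation could also contribute to it.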